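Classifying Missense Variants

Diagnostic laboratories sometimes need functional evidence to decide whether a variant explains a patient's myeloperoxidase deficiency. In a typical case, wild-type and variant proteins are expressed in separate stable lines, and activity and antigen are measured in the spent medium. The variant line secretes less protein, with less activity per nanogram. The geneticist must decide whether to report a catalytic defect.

Such a report requires enzyme that was protected from the moment of secretion. Peroxide arising in culture inactivates myeloperoxidase for good but leaves it detectable as antigen. Losses vary between lines, so a normal catalyst can appear defective.

Both lines should be cultured away from light with catalase, replenished daily and added again at harvest. The dose is titrated from roughly 0.5 µM until neither line's specific activity improves. Antibody capture and washing then remove catalase, which would otherwise suppress the activity assay. Only a shortfall persisting under these conditions supports a defect in the enzyme itself.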